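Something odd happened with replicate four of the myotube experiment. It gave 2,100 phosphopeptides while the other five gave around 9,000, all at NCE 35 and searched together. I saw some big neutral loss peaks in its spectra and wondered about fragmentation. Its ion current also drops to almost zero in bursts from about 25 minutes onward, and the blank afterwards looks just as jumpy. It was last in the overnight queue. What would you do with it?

I'd set that run aside and reinject replicate four once the spray is fixed. Ion current dropping out in bursts, with the same behaviour in the blank, points to unstable electrospray or flow. Neutral loss peaks are normal for phosphopeptides, and the other five worked at the same energy, so leave the fragmentation and search alone.

Send the pressure traces and both chromatograms to whoever runs the instrument. Steady pressure suggests a fouled or damaged emitter, or a poor voltage contact, so look for droplets at the tip, check the connection and replace the emitter. Pressure dipping with the signal suggests air or a leak, which calls for checking solvent levels, purging the pumps and inspecting the fittings. Rising pressure suggests a blockage in the line or column.

Get a stable blank and a normal QC digest before risking more sample. Check the vial's remaining volume too, and look over the preceding run for early dropouts. If you can, reinject one good replicate alongside it to measure any batch shift.

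If nothing is left, enrich any spare digest or lysate, again alongside a good replicate. Otherwise, analyse the other five and report the exclusion as an instrument failure. Don't rescue it by imputation or match between runs, because even the peptides it did identify may have distorted intensities.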